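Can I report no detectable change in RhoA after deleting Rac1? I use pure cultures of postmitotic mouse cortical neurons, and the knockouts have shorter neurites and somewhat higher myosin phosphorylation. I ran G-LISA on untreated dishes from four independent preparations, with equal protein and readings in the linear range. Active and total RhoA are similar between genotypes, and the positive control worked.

**Best answer:** A quick "no change" can miss a RhoA rise confined to G2 when a mutant divides abnormally and the lysate pools cells from across the cycle. Your neurons are postmitotic, so there is no G2 population to dilute and no reason to synchronize. Go ahead with the ordinary comparison. Subtract blanks, average technical wells, and compare genotypes using each preparation as one replicate. Report the ratio and its confidence interval as showing no detectable change in whole-cell RhoA activity under these conditions.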